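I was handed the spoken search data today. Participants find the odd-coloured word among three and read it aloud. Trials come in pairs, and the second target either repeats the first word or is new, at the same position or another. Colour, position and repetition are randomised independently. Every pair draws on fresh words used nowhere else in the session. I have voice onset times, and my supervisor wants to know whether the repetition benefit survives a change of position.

Do I need a longer history? That matters when responses keep recurring, since a match two or more trials back may help at other positions even when the latest match does not. Here, words never recur across pairs, so older trials cannot supply a matching response.

The usual within-pair comparison will do. I will model second-trial onset time using word repetition, position repetition, their interaction and colour repetition, with participant and word random effects. Then I will report the new-minus-repeated benefit and its confidence interval for each position condition.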